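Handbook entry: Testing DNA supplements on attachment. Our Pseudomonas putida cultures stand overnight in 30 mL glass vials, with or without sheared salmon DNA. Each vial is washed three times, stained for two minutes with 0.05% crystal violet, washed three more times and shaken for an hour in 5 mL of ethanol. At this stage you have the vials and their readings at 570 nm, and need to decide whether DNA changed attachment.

1. Drain and keep every vial, and inspect it against white paper. DNA may make the layer hold dye more tightly, so ethanol readings can agree closely while bound dye differs.
2. Add 5 mL of 10% (v/v) acetic acid to all vials, including controls and clean-looking ones. Shake gently for an hour, wetting the whole ring, and read at 570 nm against the acid. This is the essential step, because it measures dye that never reached the first cuvette.
3. If color persists, repeat for all groups until readings approach the blank, since one acid soak may be incomplete.
4. Process uninoculated vials with and without DNA, because the supplement itself can bind stain.
5. Prepare standards in both solvents, since solvent affects absorbance. Calculate dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.
6. Report both fractions and their sum. Claim unchanged staining only if the confidence interval for the difference in totals excludes meaningful effects.
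7. Confirm any claim about cell numbers separately, because matrix also takes up dye.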